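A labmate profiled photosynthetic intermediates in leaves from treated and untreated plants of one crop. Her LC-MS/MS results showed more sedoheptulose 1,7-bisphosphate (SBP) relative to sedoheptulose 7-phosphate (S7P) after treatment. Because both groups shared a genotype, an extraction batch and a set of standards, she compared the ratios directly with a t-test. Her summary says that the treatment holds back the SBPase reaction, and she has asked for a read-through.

Expose leaves from both groups to ¹³CO₂ and see what share of the SBP becomes labelled. The t-test cannot say whether the extra signal is inside the cycle. In some crops, notably cassava and maize, a large share stays unlabelled even after an hour. It may be sequestered SBP or a different molecule that looks identical, and shared standards remove neither. Whether treatments change that share is untested, so she cannot count on it cancelling.

She should keep the air humid, CO₂ ambient, and light and temperature as during growth. Samples should be clamped without shading between ten seconds and sixty minutes, alongside unlabelled controls. With natural abundance accounted for, there are three possible readings:

- If everything labels weakly, she should check the gas supply and photosynthesis.
- If SBP labels as fully as the other intermediates, her comparison stands.
- If SBP levels off well below S7P, she should subtract each compound's wholly unlabelled portion, retest the resulting estimate of the active ratio, and show both versions.

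Without these data, the summary should call the ratio unvalidated and rest on findings that do not need SBP.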